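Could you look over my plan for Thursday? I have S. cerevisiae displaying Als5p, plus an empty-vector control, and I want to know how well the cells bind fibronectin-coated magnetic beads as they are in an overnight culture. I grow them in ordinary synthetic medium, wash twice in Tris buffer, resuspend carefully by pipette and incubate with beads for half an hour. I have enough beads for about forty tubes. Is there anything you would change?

Drop the washes first. Als5p is activated by force, and even one spin with gentle resuspension can raise initial binding by roughly 70 percent, so careful pipetting will not protect your baseline.

1. Grow both strains in synthetic medium with 50 mM MES at pH 5.5, which will double as your assay buffer.
2. Read density on a sample that you then discard.
3. Swirl the flask lightly and slowly transfer 1 mL per tube, without centrifuging or vortexing.
4. Add one bead per ten cells and shake at 170 rpm for a fixed time of ten minutes or less. Half an hour would itself activate the cells.
5. Capture the beads, rinse once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 to cell number with your own calibration.

Use triplicates from at least two cultures. If Tris is essential, first perform the exchange using the culture's own medium, and adopt it only if binding matches that of never-centrifuged cells within the precision you need.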